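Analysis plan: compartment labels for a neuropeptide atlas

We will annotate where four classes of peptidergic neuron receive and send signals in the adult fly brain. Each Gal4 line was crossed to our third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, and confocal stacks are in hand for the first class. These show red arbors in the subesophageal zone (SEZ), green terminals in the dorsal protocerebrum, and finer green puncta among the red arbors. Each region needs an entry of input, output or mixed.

The SEZ entry will provisionally read "input suggested, output unresolved." This reporter can give aberrant green SEZ staining with unrelated drivers, making dendrites appear mixed. Agreement among brains cannot settle the entry, because all carry the same reporter. The evidence is qualitative and comes from one laboratory, so we will test our stock.

1. Before assigning any SEZ output, we will cross the reporter to flies without Gal4, then stain and image the progeny alongside experimental brains at identical settings. Omitting the primary antibody would not reveal unwanted GFP.
2. We will flag green patterns that recur across the four lines as suspected background.
3. We will map each class separately with a membrane marker and inspect single optical sections.
4. In every region, we will accept only puncta that follow the branches and are absent from controls or clearly exceed their range at that location.
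5. Ambiguous arbors will be retested with tagged Bruchpilot-short and its own driverless control.

Patterns reproduced without Gal4 will be labeled as background, leaving local output unproven rather than excluded. If the controls are blank, we will annotate the SEZ normally.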